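A deadline chosen for fast responders makes slow ones look incapable. Leaves engineered to make bioplastic seem unproductive on day five, when fluorescent markers are bright, probably because polymer forms slowly. After a second gene delivery, it is measurable on day thirteen.

A mutant's sensitivity to the drug illudin S is also easily missed. Its DNA copying looks nearly normal at washout but falters three hours later, probably because the drug needs activation before causing damage.

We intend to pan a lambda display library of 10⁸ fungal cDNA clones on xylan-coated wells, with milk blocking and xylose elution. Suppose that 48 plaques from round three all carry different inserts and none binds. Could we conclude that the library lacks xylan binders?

This negative would also rest on one early sample, when an unfinished rise resembles a flat line. Rounds replace days or hours, and binder frequency replaces polymer or damage. We could conclude only that binders are not yet common.

In T7 panning on glycans, enrichment can be merely 15-fold per round, so a clone at 10⁻⁸ needs at least six rounds to reach 10%. Similar slowness in lambda is a suspicion to check.

1. Dilute a known binder into insertless lambda, down to 10⁻⁸.
2. Track it by plaque PCR through successive rounds.
3. Continue the library until that control reaches 10%, provisionally allowing eight rounds, and then sequence recurring inserts.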